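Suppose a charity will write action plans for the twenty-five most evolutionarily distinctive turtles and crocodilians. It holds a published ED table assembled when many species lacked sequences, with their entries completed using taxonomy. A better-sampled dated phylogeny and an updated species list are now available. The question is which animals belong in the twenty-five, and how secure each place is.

Begin with how a score arises. A branch of length L is divided equally among its n descendant species, so each species receives ED = Σ(L/n) along its path from the root.

Omitting a relative reduces n and raises ED. However, deep branches are already widely shared, and many species lose no close relative, so tree-derived scores may barely move overall.

An absent species has no path, and its score comes from a rule. Copying a genus or family mean ignores the dilution its arrival causes, and tends to overshoot by around two fifths. Sharing relatives' existing ED omits the branch it adds, and falls short by a third to a half. A hybrid can balance these errors for randomly missing species, but real gaps need not be random, and its turtle scores may still be inflated. One sorted column therefore confuses history with the choice of rule. The remedy is to give every species a path.

1. Identify the imputed entries and their rule, counting those around or above twenty-fifth place and reviewing lower ones too.
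2. Hold the new molecular topology fixed, restrict absent species to their genera or families, and sample complete dated trees, for example using PASTIS and MrBayes under a pure-birth prior.
3. Compute Σ(L/n) on every tree. Because n counts all descendants, leave any regional filtering until afterwards, and remember that oversplitting depresses scores.
4. Because placements are uncertain, rank the medians and record each species' frequency in the top twenty-five.
5. Graph old scores against new, and take median log(old/new) by method and clade. Support for the turtle pattern is limited and labs differ, so verify it here. Movement in tree-derived scores calls for examining dates and sampling.

The formula also supplies a fallback. ED is at least the terminal branch length, so a split from the closest living relative older than the cutoff supports admission. Without complete trees, rank tree-derived entries, decide imputed ones on such independent evidence, and leave the remainder unresolved.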